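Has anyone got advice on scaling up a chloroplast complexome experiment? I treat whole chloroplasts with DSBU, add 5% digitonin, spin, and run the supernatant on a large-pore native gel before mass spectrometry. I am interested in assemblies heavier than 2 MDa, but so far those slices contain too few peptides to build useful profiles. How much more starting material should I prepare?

Change the extraction before scaling up. Prior cross-linking leaves chloroplasts mostly insoluble in digitonin, and even dodecyl maltoside frees few assemblies that large. Use about 1 mM DSBU, then add an equal volume of buffered 2% SDS; the cross-links keep subunits connected. Incubate for 20 minutes at room temperature and clear. Run your large-pore gel with 0.1% SDS at the cathode and no Coomassie in sample or buffer. Evidence is limited, so confirm the gain by MS and check that it disappears when you leave out DSBU.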